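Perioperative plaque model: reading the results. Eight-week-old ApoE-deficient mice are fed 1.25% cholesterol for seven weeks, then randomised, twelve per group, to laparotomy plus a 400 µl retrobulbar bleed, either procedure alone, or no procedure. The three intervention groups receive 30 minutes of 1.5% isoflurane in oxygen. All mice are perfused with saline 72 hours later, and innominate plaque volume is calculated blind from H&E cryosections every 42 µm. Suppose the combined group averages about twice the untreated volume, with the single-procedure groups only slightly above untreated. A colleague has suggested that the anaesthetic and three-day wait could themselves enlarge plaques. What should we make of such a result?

I'll put the timescales side by side. These plaques have had about 49 days of cholesterol feeding, and the wait adds three. Steady growth would add roughly 6%, and even an accelerating lesion might add only 10 to 20%. That is far short of doubling, and the untreated mice age through the same three days, so it cancels anyway.

The anaesthetic lasts half an hour and clears quickly, although it could trigger a longer response. To explain the result, it would have to add nearly a whole plaque's volume. But both single-procedure groups receive the same isoflurane and oxygen and end up only slightly above untreated. Unless each procedure somehow protects against it, that small excess is about all the anaesthetic alone could contribute.

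Can a plaque really double so quickly? The bleed removes roughly a fifth of a mouse's approximately 2 mL of blood, a substantial stress alongside laparotomy. Early innominate lesions are tiny, so recruited cells, lipid, oedema or intraplaque haemorrhage could add comparable volume within days. Sections every 42 µm should sample a lesion several hundred micrometres long well enough to see that.

I would read the result as evidence that surgery plus blood loss, under anaesthesia, acutely enlarges innominate plaques. Neither the wait nor isoflurane alone explains it, and an anaesthetic-only group is unnecessary for that conclusion. The pattern suggests synergy, which the surgery-by-bleed interaction can test, while the volume measurement leaves open what the added material is.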